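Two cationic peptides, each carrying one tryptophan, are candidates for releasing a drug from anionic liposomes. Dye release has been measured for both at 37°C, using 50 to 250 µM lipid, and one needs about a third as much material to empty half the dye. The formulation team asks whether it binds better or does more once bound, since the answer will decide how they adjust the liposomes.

The answer requires plotting release against bound peptide per lipid, x. At total peptide P and lipid L, conservation gives x = (P − F)/L, where F is free peptide. Partitioning gives K = xW/F, with water at W = 55.3 M. Eliminating F yields P = x(L + W/K).

Fitting equal-release doses to this equation infers binding from efflux, which also involves insertion and defect formation. Even a straight line can give K severalfold above the spectroscopic value. That gap is sparsely documented and need not cancel between peptides.

Emission, however, is the sum of free and bound contributions, and the free contribution scales with F. Therefore F = C × A/A₀, where A is the sample's free-band amplitude and A₀ belongs to peptide in buffer at concentration C.

Excite matching dye-free incubations at 280 nm and subtract liposome backgrounds. Fit two log-normal bands, one retaining the buffer position and width, the other adjustable and expected at shorter wavelengths. Calculate x throughout both concentration ranges, because K need not be constant or monotonic.

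If the release curves coincide against x, binding explains the advantage. If they separate, the bound peptides differ in effectiveness.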